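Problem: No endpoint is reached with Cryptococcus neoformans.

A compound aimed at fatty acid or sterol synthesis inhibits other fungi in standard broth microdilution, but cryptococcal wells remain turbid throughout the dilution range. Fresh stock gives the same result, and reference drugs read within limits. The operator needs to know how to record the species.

Check the incubation atmosphere. Ambient air can conceal activity that appears at host-like CO2 levels, possibly because CO2 remodels the cryptococcal membrane.

Repeat the assay on matched plates, placing one in air and the other in 5% CO2. Keep the inoculum, buffered medium, temperature (35°C) and duration (72 hours) identical. Verify pH and untreated growth on both, then record each MIC with its atmosphere.

Retain the species if CO2 brings its MIC close to those of susceptible fungi. Not every compound will respond, but deprioritize only after both conditions prove negative.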